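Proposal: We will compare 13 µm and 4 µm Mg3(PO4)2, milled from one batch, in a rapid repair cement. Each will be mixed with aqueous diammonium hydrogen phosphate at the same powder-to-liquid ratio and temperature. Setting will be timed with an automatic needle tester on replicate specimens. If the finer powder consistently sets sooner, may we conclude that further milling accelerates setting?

Review: Operator judgement is the usual objection to setting times, but the automatic tester removes it.

I also considered the reliance on more intensive processing, which can encourage side reactions until the wanted one suffers. Surplus short diamine crosslinker can lower a polymer's softening temperature, probably by forming rings instead of bridges. The equivalent in these cements arises in premixed glycerol pastes, where fine powder gives dittmarite in place of struvite and no better conversion. Those pastes are best kept coarse, with about a quarter fines for injection, apparently because water has to penetrate from outside.

Your mixing liquid is aqueous, so water surrounds the grains from the outset. Under those conditions, faster dissolution and setting with finer powder is standard cement chemistry. Run the comparison as written, and read earlier setting as an effect of the extra milling.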